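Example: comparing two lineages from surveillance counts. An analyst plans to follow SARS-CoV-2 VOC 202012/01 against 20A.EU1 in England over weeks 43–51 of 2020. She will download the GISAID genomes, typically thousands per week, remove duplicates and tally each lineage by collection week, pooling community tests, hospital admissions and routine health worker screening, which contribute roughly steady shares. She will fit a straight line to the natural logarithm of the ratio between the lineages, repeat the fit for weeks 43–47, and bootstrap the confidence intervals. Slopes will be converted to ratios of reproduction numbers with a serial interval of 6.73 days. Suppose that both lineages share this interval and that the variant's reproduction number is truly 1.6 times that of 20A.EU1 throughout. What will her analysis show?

The log ratio of the lineages changes at a rate equal to the difference in their growth rates. Treating the serial interval as fixed, that difference is ln(1.6)/6.73, or about 0.070 per day and 0.49 per week.

Health worker screening and hospital admissions might not mirror community frequencies. However, a steady preference for one lineage multiplies the ratio by a constant, moving the intercept and leaving the slope alone. A steady admission delay behaves similarly. Appreciable bias would require the preference to change over time, and the sources here keep roughly constant shares, so pooling them is reasonable.

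She should see a nearly straight line, with the variant's ratio to 20A.EU1 doubling about every ten days and rising roughly fiftyfold from week 43 to week 51. Weeks 43–47 should give a similar slope with a wider confidence interval, because there are fewer weeks and fewer variant genomes. Converting the slope gives exp(0.49 × 6.73/7), so both fits should recover a reproduction number ratio close to 1.6.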